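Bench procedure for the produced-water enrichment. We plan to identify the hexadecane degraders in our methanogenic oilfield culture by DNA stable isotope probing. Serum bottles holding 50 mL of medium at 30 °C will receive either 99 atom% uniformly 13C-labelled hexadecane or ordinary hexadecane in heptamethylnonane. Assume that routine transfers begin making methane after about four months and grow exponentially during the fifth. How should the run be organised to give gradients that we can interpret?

Let each treatment's methane curve decide its harvest. Labelled hexadecane can be degraded many weeks later than ordinary hexadecane, so stopping everything in month five could pair growing controls with labelled bottles containing hardly any heavy DNA.

1. Inoculate six labelled, three unlabelled and three substrate-free, carrier-only bottles from one culture. Three labelled bottles are spares, in case some stay inactive.
2. Reserve several extra months. With a four-month normal start, labelled bottles can need about two months more, and some may be idle even then. Our culture and lot may show a different delay or none.
3. Measure headspace methane in every bottle at intervals of one to two weeks. The unlabelled bottles cannot stand in for the others.
4. Subtract the mean substrate-free methane from each reading to remove background, then plot both treatments together.
5. Harvest each treatment during its own exponential phase, on one day if the curves overlap and weeks apart if necessary. This is the step that matters most. It makes the gradients interpretable, although it does not shorten any lag.
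6. Take only active bottles, and compare gradients from corresponding phases. Leave the rest incubating, as late bottles can still supply usable labelled DNA.
7. If a lag appears and its cause affects your conclusion, check the labelled stock's purity and concentration by GC-MS and try a repurified or independently made lot. The cause is unknown and could lie in the preparation or the isotope. If the lag vanishes, change reagent. If it persists, isotope sensitivity becomes more plausible, so budget more time or try a lower labelling level.
8. If gas measurements are impossible, first try taking some labelled bottles with the unlabelled ones and keeping others for later. No spacing is established for this fallback, so use the methane curves whenever you can obtain them.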